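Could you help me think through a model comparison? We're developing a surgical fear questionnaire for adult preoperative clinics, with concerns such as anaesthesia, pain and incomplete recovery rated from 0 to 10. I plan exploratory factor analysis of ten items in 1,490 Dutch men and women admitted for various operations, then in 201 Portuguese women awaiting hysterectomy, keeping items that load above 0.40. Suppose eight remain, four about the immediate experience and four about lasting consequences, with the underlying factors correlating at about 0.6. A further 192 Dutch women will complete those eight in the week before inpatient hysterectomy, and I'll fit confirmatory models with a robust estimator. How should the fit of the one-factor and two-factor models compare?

Let's draw two clusters of four items and give each item an illustrative loading of 0.75. Within a cluster, we get correlations of about 0.56. Between clusters, we multiply by 0.6 and get about 0.34. A single factor cannot reproduce that pattern, because it effectively forces the two fears to correlate perfectly.

Could the structure be peculiar to women having a hysterectomy? Fertility and recovery concerns might shape their answers, but our eight items must first survive analysis in 1,490 men and women having various operations. That makes a hysterectomy-specific split unlikely. To erase it in the final sample, the factor correlation would have to climb to roughly 0.9, and nothing here suggests such a jump. Use in minor day surgery would merit its own check, but that doesn't alter this comparison.

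Are 192 women enough? We estimate only 17 covariance parameters in the two-factor model, and the difference we are looking for is large. Loadings mostly near 0.40 would weaken the contrast, but that is our minimum, and closely related fear items usually load well above it.

We should therefore expect the correlated two-factor model to fit clearly better. Roughly, its CFI should be around 0.95 or higher and its RMSEA around 0.08 or lower, against perhaps 0.80 and 0.15 for one factor, which will leave positive residuals within each cluster. The models have 19 and 20 degrees of freedom respectively, and the scaled chi-square difference should be large, supporting two related subscales.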